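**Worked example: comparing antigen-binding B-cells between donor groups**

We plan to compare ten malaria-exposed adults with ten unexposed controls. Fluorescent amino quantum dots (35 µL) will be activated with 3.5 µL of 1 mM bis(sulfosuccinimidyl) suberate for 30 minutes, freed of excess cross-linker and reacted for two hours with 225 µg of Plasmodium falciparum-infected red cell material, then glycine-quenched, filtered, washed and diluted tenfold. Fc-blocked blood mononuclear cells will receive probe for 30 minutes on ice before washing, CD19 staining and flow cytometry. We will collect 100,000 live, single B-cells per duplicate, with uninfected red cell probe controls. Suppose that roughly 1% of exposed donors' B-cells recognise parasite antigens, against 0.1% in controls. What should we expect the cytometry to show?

Exposed donors will probably read above controls, but below the true 1%, and the tenfold difference may be considerably compressed.

A cell is counted only if enough dots display its antigen in recognisable form, so loading matters. Assuming a typical 8 µM stock, 3.5 nmol of cross-linker meets 0.28 nmol of dots, or roughly twelve linkers each. Some hydrolyse or bridge neighbouring amines before antigen arrives, probably leaving few proteins per dot. Much of that protein will be from the red cell, with the remainder divided among many parasite antigens. Any one B-cell will therefore find few matching dots and gain little from multivalent binding, while coupling through lysines can mask further epitopes.

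Both groups share these losses, but background does not fall with them. If, for illustration, one-fifth of specific cells were detected over a 0.1% background, the readings would be 0.30% and 0.12%. Uninfected probes cannot reveal missed cells. Compare this probe with carbodiimide-coupled carboxyl dots on the same positive and negative donors before interpreting the counts as frequencies.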